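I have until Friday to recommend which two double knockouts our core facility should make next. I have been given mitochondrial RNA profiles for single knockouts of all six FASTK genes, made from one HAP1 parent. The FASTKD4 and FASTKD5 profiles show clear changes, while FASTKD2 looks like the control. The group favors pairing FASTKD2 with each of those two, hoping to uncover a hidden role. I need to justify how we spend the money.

Both proposed pairs depend on our parent making FASTKD2. Some HAP1 stocks do not, though other laboratories appear to detect it. If ours lacks it, the flat profile is expected, and the FASTKD4 and FASTKD5 lines already lack two members. We would pay to delete a silent gene twice. More clones from that parent would not reveal the mistake.

So my first request is RT-PCR and immunoblots for all six members in our parental stock, beside expressing controls, including 143B for FASTKD2. I want both whole lysate and enriched mitochondria, with a mitochondrial loading control.

If only the control shows FASTKD2, I will recommend adding it, or empty vector, to the parent and those two knockouts. Milder knockout effects with FASTKD2 present would support compensation, although there may be no difference. Making the pairs in an expressing line would also work.

I also need family blots of the existing clones, because a relative that rose or fell could change which pair is most informative. If everything is expressed and stable, the group's choice is reasonable.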